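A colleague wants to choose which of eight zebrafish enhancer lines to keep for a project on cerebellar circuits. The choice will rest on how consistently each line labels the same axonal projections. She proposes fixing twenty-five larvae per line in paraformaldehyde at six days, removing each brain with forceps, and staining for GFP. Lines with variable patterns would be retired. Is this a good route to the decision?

Judging consistency takes many well-preserved brains per line, and this plan commits her to 200 dissections. She may be able to keep that sample size with much less handwork. Larvae fixed in trichloroacetic acid (TCA) and exposed briefly to collagenase can come apart with their brains intact. GFP immunostaining shows detailed projections in four-day brains prepared like this, but her fish are older and the yield is unsettled, so a small trial comes first.

She should anesthetize about ten surplus six-day larvae and fix them overnight at 4°C in 2% TCA in PBST, which is PBS with 1% Triton X-100. After several washes, she should rock them in 1 mg/mL collagenase in PBS, stopping with PBST washes when they begin to break or 20 minutes have passed. Gentle swirling in a dish then frees the brains for counting and anti-GFP staining beside a few dissected siblings.

Cerebellar axons deserve the closest look, because preparation damage could make a consistent line seem variable. If recovery is sufficient and those axons are well preserved, she should prepare all eight lines this way and rank them. If only dissection preserves them, she should rank the lines from dissected brains.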